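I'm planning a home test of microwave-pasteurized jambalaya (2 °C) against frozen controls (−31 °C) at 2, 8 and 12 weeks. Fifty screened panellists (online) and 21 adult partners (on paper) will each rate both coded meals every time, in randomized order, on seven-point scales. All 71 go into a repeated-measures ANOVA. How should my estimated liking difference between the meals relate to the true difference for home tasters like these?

The first thing I notice is that each person rates both meals, so my estimate is built from differences within people. I need to look for anything that affects one meal's score more than the other's.

The mix of online panellists and partners using paper is an obvious candidate. If paper, or being unscreened, makes someone score half a point higher, that lands on both meals and cancels. It would not fully cancel if partners used the scale differently or had different preferences. But they make up about 30% of the sample, so even a 0.3-point discrepancy in their meal difference would move the pooled result by only about 0.1 point. They are also among the home tasters I want to describe.

Then I wonder about the reference, since one meal is frozen and the other chilled. At −31 °C, deterioration over 12 weeks should be slight, although freezing can itself alter rice and shrimp or sausage texture. That is part of the real difference between these two meals, and would mislead me only if I attributed everything to pasteurization. Uneven reheating could add an unwanted difference, but instructions that bring both to the same serving temperature should keep it small. Randomized order takes care of any systematic advantage from going first.

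Finally, partners share a kitchen and may share opinions, so I have somewhat fewer than 71 independent judgements. With 21 pairs and a correlation of roughly 0.3 between their difference scores, the standard error would be about 8% larger than the ANOVA assumes. A household term would handle that, and the mean is not biased by it.

I would expect the estimated liking difference to be close to the true one for tasters like these, with no material bias in either direction. If individual differences have a standard deviation of roughly 1–1.5 points, the 95% margin at each storage time should be about 0.25–0.4 point.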